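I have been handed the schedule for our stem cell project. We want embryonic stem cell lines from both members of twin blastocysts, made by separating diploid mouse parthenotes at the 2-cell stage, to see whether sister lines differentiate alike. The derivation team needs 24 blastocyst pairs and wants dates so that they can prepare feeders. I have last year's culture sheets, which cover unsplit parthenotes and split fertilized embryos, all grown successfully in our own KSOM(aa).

The natural first move is to take the lower of those two blastocyst rates and call it conservative. It is no lower bound, though. Activation and splitting together can cause widespread failure in KSOM(aa) that tolerates either alone. Good survival at splitting would not warn me, and the feeders would sit unused.

I will therefore schedule a medium comparison before promising dates. I'll order SAGE 1-Step and GM501, both single-step human IVF media, and divide shared activation batches to give each about 25 split parthenotes. Last year's two groups will run as controls. I'll split within five hours of cleavage and culture singly for 72 hours in round-bottomed 96-well plates, using 75 µL without oil or changes, at 37°C under 6% CO₂ in air.

The fraction of pairs giving two blastocysts is q. Using its lower confidence bound, I need 24/(a × s × q × r) oocytes, with a the diploid 2-cell fraction, s pair survival after splitting and r pair recovery at handover. Only one laboratory's experience supports this concern, so I'll include KSOM(aa) to check.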